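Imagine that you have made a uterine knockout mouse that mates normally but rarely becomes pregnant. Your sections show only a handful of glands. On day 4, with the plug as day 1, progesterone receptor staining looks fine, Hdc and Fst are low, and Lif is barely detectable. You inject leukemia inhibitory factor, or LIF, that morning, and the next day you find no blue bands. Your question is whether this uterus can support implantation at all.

If you answer no, you may be mistaking late for never. Those low progesterone targets suggest slow priming, and LIF cannot rescue an unprimed uterus. So measure them again on day 5. If they now resemble day 4 controls, give 50 µg LIF intraperitoneally on day 5 and count sites on day 6 against vehicle-treated knockouts. Do measure, because only one line supports that timing. If the deciduae are then poor, hold both genotypes in diapause with ovariectomy and progesterone, reactivate with estradiol and LIF, and see whether extra priming repairs them.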